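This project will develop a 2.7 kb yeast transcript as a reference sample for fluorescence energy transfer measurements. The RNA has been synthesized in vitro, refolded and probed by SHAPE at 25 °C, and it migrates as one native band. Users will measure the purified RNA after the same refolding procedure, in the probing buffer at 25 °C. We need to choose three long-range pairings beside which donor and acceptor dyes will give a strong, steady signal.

Candidates will come from SHAPE-directed folding of the complete transcript, without a limit on pairing distance. We will calculate pairing probabilities and select three highly probable long-range helices with low reactivity on both sides. Helices with strong local competitors will rank lower, since switching partners would weaken the signal.

We considered whether to add candidates from thermodynamics alone. That is warranted when seeking functional contacts that form fleetingly or require proteins, because probing refolded RNA can miss them. This reference will be used under the probing conditions, and its signal depends on what most molecules do there. SHAPE measures that state directly, so the usual ranking applies.

Dyes will be placed beside each chosen helix, leaving its base pairs intact. We will confirm that labeled RNA migrates with the unlabeled transcript, then compare its transfer efficiency with that of a control in which one strand is disrupted. The construct with the strongest reproducible, pairing-dependent signal across independent refoldings will become the reference.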